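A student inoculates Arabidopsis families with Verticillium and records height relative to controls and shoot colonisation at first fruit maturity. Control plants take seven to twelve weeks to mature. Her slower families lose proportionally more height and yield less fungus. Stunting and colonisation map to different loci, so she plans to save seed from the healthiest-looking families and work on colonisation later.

1. Do separate loci make the traits independent?

No. Both track development time, which can make them correlate.

2. What correlation should she predict?

She should multiply the correlations of relative height and colonisation with days to maturity in controls. If these were −0.5 and −0.6, development alone would give +0.3. She must estimate her own values, since crosses can differ.

3. What would her selection do?

It would mildly favour fast, more heavily colonised families. She should select for low colonisation alongside height retention from the start.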